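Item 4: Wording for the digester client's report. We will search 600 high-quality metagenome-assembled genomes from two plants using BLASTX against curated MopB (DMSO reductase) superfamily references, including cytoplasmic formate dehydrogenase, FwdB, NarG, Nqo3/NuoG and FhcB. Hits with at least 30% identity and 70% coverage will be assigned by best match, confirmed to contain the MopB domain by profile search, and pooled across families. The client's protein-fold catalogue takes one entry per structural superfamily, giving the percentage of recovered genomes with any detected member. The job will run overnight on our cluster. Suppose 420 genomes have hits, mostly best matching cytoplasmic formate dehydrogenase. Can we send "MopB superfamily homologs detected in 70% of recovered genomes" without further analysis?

Our references cover proteins that do very different jobs, so we should consider whether pooling them overstates anything. NuoG belongs to complex I and lacks the molybdenum cofactor, and FhcB is not a conventional molybdoenzyme either. That would matter if we were claiming a metabolic capability or cofactor use. But the client catalogues structural superfamilies, and both are legitimate members, so they belong in the count.

Best-match assignment near 30% identity is shaky, and some of our apparent formate dehydrogenases could well be something else. Following that through, though, a mislabelled hit just moves from one MopB family to another, and its genome still counts once. Our sentence names no family. A more relevant error would be a match driven only by iron-sulfur domains shared with unrelated proteins, but we already require 70% coverage and confirm the MopB domain by profile, which deals with that.

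We could also miss members that are very divergent or sit in assembly gaps. The word "detected" allows for this, and it is the quantity the catalogue asks for. A misbinned contig might give an occasional genome a hit it shouldn't have, but with high-quality genomes we have little reason to expect a material shift. Nor is widespread detection surprising in digesters, where formate metabolism and methanogenesis are common.

That leaves the denominator. We have 420 genomes out of 600, which is 70%, however many copies each carries. These genomes won't represent every organism in the two plants or reflect their abundance, but "recovered genomes" already confines the statement to the set we searched.

Yes, if the run gives 420 genomes passing the stated criteria, we send "MopB superfamily homologs detected in 70% of recovered genomes" as written, with no further analysis. We can be confident that it says what we measured and what the client needs.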